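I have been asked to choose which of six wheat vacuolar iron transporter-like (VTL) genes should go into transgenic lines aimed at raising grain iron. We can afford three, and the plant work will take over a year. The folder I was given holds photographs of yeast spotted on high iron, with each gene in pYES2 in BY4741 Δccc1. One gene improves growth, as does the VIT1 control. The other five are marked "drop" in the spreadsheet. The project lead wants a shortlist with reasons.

I will recommend retesting in DY150 Δccc1 before we drop any gene. The shortlist depends on five negatives, all from BY4741, where a VTL can show nothing despite being able to rescue in DY150, a W303 derivative. Ranking from these photographs could cost us a useful gene. Repeating the plates with new transformants would preserve the problem, and the VIT1 spots do not tell me that weaker activity would be seen.

This is the work I need to schedule.

1. I will change "drop" to "did not complement in BY4741; inconclusive" today and explain why to the project lead.
2. I will request the DY150 mutant and its parent. If nobody can supply them, I can delete CCC1 in another W303 strain, but I would have to validate it.
3. I will transform the mutant with each of the six plasmids, VIT1 and empty vector, and the parent with empty vector. I would also like an established complementing VTL as a control.
4. I will spot fivefold serial dilutions on synthetic galactose medium without uracil, with and without 5 mM FeSO4.
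5. I will check that everything grows without added iron, and that iron holds back the empty-vector mutant while the positive controls grow. Poor separation means I must adjust the dose.
6. I will keep any gene that reproducibly outgrows the empty-vector mutant. For those that still fail, I will reduce the iron and check protein accumulation and localisation.

I should not promise that any of the five will recover. The evidence for the strain effect is narrow, and comparing the new plates with the old will show whether it applies to ours.

Only then will I write the shortlist. Rescue supports iron removal from the yeast cytosol, but cannot establish location in wheat or predict grain iron. A gene that fails in both strains will rank lower, though it might still transport iron in the plant.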